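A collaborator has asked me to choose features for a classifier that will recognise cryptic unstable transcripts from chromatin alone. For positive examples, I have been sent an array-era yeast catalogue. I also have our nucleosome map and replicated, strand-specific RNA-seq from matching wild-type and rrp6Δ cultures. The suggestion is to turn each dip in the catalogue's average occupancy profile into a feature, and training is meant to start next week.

The labels need checking first, or mislabelled stable transcripts could teach the classifier their own 3′ dip. I will normalise coverage per ten million mapped reads, average replicates and compute (mutant + 1)/(wild type + 1) along each entry. A sustained rise of about twofold or more confirms it. Then I will profile confirmed and unconfirmed entries separately around both ends, trying nearby cutoffs too. Only confirmed entries become positives, and any dip concentrated in the others is rejected as a class marker. Poorly covered entries stay unlabelled, because faint members are easily missed.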